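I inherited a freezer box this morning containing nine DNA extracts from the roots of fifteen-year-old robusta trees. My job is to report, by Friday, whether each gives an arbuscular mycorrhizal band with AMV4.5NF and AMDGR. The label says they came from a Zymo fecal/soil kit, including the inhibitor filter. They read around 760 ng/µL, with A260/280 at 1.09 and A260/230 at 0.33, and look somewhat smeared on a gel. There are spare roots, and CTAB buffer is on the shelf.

My instinct is to predict empty lanes and re-extract, but those numbers only describe what absorbs light. Root phenolics can wreck the ratios without blocking Taq at working dilution, and I need just a short piece of a multicopy gene. Given how these were made, I should expect them to work. CTAB might give me slightly nicer ratios and no product.

So I will run the PCR first. The reading is probably inflated, but it will do for setting a dilution. Since 760 divided by 20 is 38, I will mix 2 µL with 74 µL of water. Then I will use 2 µL per 25 µL reaction, with each primer at 1 µM, for 35 cycles, annealing at 58 °C. A distinct band near 300 bp passes if my no-template control is blank.

Any failure gets more template, less template and a spike of amplifiable DNA, to separate inhibition from scarce target. Support for such extracts is slim, so I will claim only band presence and leave identity to sequencing.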